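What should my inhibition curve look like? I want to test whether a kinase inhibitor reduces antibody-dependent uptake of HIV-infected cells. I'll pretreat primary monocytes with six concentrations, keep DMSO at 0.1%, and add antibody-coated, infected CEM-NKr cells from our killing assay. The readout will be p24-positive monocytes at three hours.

Top answer: You are assuming that a target suited to contact killing can also be engulfed. An oversized target can stop ingestion before any drug does, leaving nothing to inhibit. Since CEM-NKr cells are bigger than monocytes, your curve may be flat at background, and you could wrongly call the kinase irrelevant.

That line can give no measurable uptake, probably because of size, while smaller primary CD4+ T cells work. Findings vary among labs, so first check both without drug, against an irrelevant isotype.

Default to activated primary cells, three to four days after infection, with 10–40% p24-positive. Use 30,000 targets and 90,000 monocytes per well, and titrate antibody over 0.05–1 µg/mL. Add the inhibitor series only after the DMSO wells show specific uptake by monocytes lacking surface CD3.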